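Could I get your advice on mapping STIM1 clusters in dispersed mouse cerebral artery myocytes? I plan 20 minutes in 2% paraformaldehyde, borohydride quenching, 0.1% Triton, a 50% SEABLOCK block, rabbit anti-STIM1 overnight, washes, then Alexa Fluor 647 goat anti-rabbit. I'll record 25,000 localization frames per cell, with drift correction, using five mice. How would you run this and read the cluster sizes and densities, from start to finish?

Let's start with what makes a spot. One antibody carries several dyes that blink repeatedly, so even a lone STIM1 molecule can resemble a cluster roughly 30–50 nm wide. We'll merge consecutive blinks and use isolated antibodies as a size reference, remembering that dyes may blink differently on glass than inside cells.

Could the spots be something else? Your block and washes should keep secondary sticking low, which omitting the primary will check. That comparison cannot cancel primary cross-reactivity, so we need knockout-validated antibody, ideally tested in identically prepared myocytes. Background at a few percent of the density would change little, while a third would matter. With a validated antibody, we'd expect the low end.

So we can keep your staining. We'll hold calcium conditions and time since dispersal constant, since store depletion clusters STIM1, then image in fresh thiol and oxygen-scavenging buffer at fixed depth and laser power. After drift correction and precision filtering, we'll apply one set of clustering parameters to cells and controls. We'll report clusters per square micrometre of imaged cell and size distributions for each mouse. These describe STIM1 labelling rather than molecule counts, and spots matching the single-antibody size remain unresolved.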